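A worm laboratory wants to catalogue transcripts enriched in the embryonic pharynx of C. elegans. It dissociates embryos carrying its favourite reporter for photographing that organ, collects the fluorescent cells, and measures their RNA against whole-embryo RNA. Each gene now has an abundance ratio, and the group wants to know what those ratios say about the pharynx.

Let pharynx supply fraction f of embryonic RNA, and other fluorescent tissues fraction g. Sorting ignores anatomy, so with equal recovery the pharyngeal share becomes p = f/(f + g). An exclusive marker's enrichment is p/f = 1/(f + g).

Markers exclusive to any other labelled tissue rise identically, and subtracting one tissue leaves the rest. Hence midline subtraction cannot make fly btl sorts tracheal: amnioserosa, lateral ectoderm and endoderm remain.

Therefore, image whole embryos at high gain, compare each labelled tissue's markers by qPCR, and change labels if outsiders match pharyngeal enrichment.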